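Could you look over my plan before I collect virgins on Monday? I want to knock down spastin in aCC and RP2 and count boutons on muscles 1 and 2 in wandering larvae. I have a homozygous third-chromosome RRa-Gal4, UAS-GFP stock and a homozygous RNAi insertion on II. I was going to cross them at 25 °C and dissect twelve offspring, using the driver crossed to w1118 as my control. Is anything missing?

You need the driver from both parents. Your cross supplies one copy, and by the wandering stage that generally labels only aCC on muscle 1. RP2 and its endings on muscles 2, 9 and 10 appear with two copies, so your plan risks a false negative for RP2.

Use double balancers to make RNAi/RNAi; driver/driver, then mate those flies to your driver stock. Dissect the RNAi/+; driver/driver offspring, excluding any remaining balancers by Tubby or fluorescence. Replace the w1118 outcross with driver homozygotes lacking the hairpin, so that Gal4 and GFP dosage match.

Labs have had mixed results with this pattern, so stain one-copy and two-copy larvae for GFP and HRP while you build the stock. Repeat that on the final genotype at 25 °C, looking for RP2 behind aCC and tallying labeled hemisegments for each muscle. GFP is an imperfect guide to Gal4 activity, so verify knockdown in each neuron too. When you count, include only boutons you can trace to the cell in question.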